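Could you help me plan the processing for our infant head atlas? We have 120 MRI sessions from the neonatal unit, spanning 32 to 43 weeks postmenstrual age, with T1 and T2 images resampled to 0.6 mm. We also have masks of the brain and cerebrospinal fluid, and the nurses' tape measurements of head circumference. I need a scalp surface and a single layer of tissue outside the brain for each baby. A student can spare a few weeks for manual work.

Build the surfaces from T1 alone. Feeding both contrasts to Betsurf looks thorough, but it can make 95th-percentile errors two to three times larger, and the penalty extends across your age range.

1. Remove scans with clipped scalp, or outlines distorted by movement or swelling. Clipping alone may cost you half.
2. Find the T1 threshold maximising w0 × w1 × (m0 − m1)², where the w terms are the voxel fractions below and above it and the m terms their mean intensities.
3. Fill the mask axially, coronally and sagittally, and extract a one-voxel shell. Subtract your brain and fluid masks from the filled head to get the combined skull and scalp.
4. Run T1-only Betsurf alongside.
5. Have your student trace three babies at each of four ages, with colleagues repeating two to show human disagreement.
6. Plot each baby's mean, 95th-percentile and maximum two-way boundary distance against age. Where means tie, choose the smaller tails, which will probably favour thresholding.
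7. Compare model and tape circumferences for correlation and offset.

Keep the tracing step, because this advice has not been established across scanners.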